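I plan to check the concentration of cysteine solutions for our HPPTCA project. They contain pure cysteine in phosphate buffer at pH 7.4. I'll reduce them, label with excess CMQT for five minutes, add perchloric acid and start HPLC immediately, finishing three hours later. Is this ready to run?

Best answer: Vials queuing with unused reagent can drift, and even frozen materials change, as when the stored enzyme substrate C99 gives scattered signals, probably from aggregates. For a labelling signal to keep growing, however, something must remain to be labelled.

That happens with HPPTCA, in which cysteine's sulfur is tied into a ring with pyridoxal phosphate. Acid probably opens the ring, and leftover CMQT takes about five hours at room temperature to produce the full, stable peak.

Your solutions contain no pyridoxal phosphate or other aldehyde, so there is no such ring. Free cysteine reacts within minutes at pH 7.4, before you add the acid. Go ahead and inject immediately.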